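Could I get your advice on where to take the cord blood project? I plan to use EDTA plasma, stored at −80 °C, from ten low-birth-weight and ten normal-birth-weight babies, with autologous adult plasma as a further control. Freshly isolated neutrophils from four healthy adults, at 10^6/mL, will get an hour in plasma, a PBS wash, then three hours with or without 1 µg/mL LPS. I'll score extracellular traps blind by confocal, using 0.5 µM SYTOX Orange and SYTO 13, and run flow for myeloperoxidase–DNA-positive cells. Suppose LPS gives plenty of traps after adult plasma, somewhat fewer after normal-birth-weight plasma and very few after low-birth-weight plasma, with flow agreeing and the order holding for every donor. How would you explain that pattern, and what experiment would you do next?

EDTA could suppress traps by chelating calcium, but it's washed out and both cord groups share it, so it wouldn't produce that ranking. Each donor's cells are the same across conditions, and the effect survives washing, so something in the plasma has changed their responsiveness. That could be more of an inhibitor in low-birth-weight plasma or less of a priming factor, and mixing should separate the two. My bet is a cord plasma inhibitor of trap formation that is more abundant in smaller babies. Next, I'd titrate each cord plasma into a fixed amount of adult plasma, against a buffer dilution control. If suppression carries over, fractionate to find the inhibitor.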